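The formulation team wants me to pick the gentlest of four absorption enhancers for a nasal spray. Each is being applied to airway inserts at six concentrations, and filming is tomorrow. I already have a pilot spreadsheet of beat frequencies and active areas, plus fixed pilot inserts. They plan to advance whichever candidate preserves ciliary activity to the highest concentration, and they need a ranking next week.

Beat frequency and active area are two summaries of the same pixel fluctuations, and both can stay substantial or climb again after most of the tissue has died. Drifting debris or detached cells might be responsible, although that is uncertain. An enhancer that destroys the epithelium could therefore appear to preserve beating and win this ranking. I need to know which inserts survive before I compare anything.

Tomorrow I will save basolateral medium for lactate dehydrogenase (LDH), film, wash, read transepithelial resistance and run resazurin, all on the same inserts. Representative ones will go for histology. I will calculate viability as 100 × (sample − blank)/(vehicle − blank), with vehicle matched by donor and run.

There is no validated cutoff. I will begin with 50%, check it against sections from pilot doses, and lock it before fitting. An insert counts as destroyed if it falls below that and also has high LDH, barrier collapse or visible cell loss. I won't reject one on LDH or resistance alone, since leaky tissue can recover. Mild stress can also raise resazurin, so I must read the assays together.

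The decisive step is removing destroyed inserts from both fits, however good their movies look. They will get their own plot symbols and count against the candidate as cytotoxic doses.

Survivors with little active area stay in, because that is real impairment. Their frequencies count only if area exceeds the noise floor and I can see beating. Otherwise I will write "not quantifiable." Where too few doses remain, I will report the highest no-effect and lowest effect concentrations.

Before sending the ranking, I will plot both readouts against viability, watch any high-dose rebounds, and repeat the fits at 30% and 70% cutoffs and with every insert. I will also compare effect concentrations with those for LDH and resistance. My recommendation has to spare the tissue as well as its beating, and I will say if the order depends on the cutoff.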